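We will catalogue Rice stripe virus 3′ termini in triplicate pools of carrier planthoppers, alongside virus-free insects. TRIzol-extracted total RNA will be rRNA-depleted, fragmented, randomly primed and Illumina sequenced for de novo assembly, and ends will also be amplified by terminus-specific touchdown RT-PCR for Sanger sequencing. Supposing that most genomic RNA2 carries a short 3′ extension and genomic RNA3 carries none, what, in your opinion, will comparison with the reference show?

Let's follow the ends through each step. TRIzol strips nucleoprotein without adding nucleotides, and rRNA depletion should spare viral RNA. Fragmentation and random priming thin out terminal coverage, so assembly could miss a short extension. However, viral RNA is abundant in carriers, most RNA2 is extended, and we have targeted sequencing too. That assay must leave the end readable, for example through a ligated adapter, since a primer overwrites whatever it covers.

Extraction also retains messenger RNA, so could we mistake transcript ends for genomic ones? RNA2 and RNA3 are ambisense, and their messages terminate in the intergenic region, far from the genomic 3′ end. Complementary-sense messages do carry snatched 5′ leaders, which could resemble genomic 3′ additions in unstranded reads. But those leaders are heterogeneous and occur on both segments, so they are unlikely to yield one consistent RNA2-specific sequence by both methods.

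We should therefore see RNA2 running a short stretch beyond the reference 3′ terminus in the carrier pools, perhaps alongside a minority of reference-length ends, while RNA3 ends where the reference does. Virus-free insects should give no specific viral assemblies or amplicons.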